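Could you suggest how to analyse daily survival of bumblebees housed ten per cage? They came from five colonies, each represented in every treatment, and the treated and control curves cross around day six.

I'd use a discrete-time survival model that lets the treatment effect change over time. Crossing curves suggest non-proportional hazards, so a single Cox hazard ratio or log-rank test could hide a real effect.

1. Plot Kaplan-Meier curves by treatment within each colony, to check that one colony or cage isn't driving the crossing.
2. Make one row per cage per day, with deaths and survivors among the bees alive at the start of that day. Censor escapees and those alive at the end.
3. Fit a binomial mixed model with a complementary log-log link, using glmmTMB or lme4. Include treatment, a natural spline of day with about three degrees of freedom, and their interaction. Add cage as a random effect, since cagemates aren't independent, and colony as a fixed block, since five is few for estimating a variance.
4. Test treatment overall by dropping both it and the interaction, then test the interaction alone.
5. Report the difference in restricted mean survival time, meaning average days alive during the test, with confidence intervals from bootstrapping whole cages. Show survival differences over time too, because early and late effects can cancel.

If deaths are sparse, replace the spline with two or three periods. Base these on the design, such as exposure and recovery, because choosing day six after seeing the curves biases the test.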